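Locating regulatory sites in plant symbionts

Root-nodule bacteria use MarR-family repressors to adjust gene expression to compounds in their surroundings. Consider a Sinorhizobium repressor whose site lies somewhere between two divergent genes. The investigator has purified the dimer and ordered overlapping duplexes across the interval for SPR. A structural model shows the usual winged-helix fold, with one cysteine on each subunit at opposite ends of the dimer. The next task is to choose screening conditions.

The most consequential choice is to put fresh 1 mM DTT in the running buffer and every protein dilution from the outset. Cysteines too distant to pair inside a dimer can still pair with those of other dimers. In ordinary HBS-EP+, the resulting multimers may deposit so much mass on every duplex that the operator cannot be distinguished. Purifying with 1 mM TCEP protects the stock, but carryover is unreliable once it is diluted.

Inject 10, 100 and 1,000 nM protein, and include a duplex of unrelated sequence. The highest concentration matters because specific affinity may be only a few hundred nanomolar. Trim the positive duplexes and align them to delimit the site.

Should the entire interval respond, pre-reduce the stock and repeat in DTT before altering anything else. Extra salt, competitor DNA and dilution cannot undo covalent links. Multimer formation on the chip is an inference from one protein, so seek support on a nonreducing gel, where linked species should disappear from a reduced sample. Binding unaffected by reduction calls for checks of electrostatics, aggregation and the sensor surface.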